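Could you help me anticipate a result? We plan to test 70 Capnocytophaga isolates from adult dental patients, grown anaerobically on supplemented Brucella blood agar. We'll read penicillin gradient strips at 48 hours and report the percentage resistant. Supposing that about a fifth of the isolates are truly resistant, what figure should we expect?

Your percentage will come from a convenient substitute for the reference method, with each reading sorted at a cutoff. If a substitute leans one way, it carries isolates across that line mostly in one direction, and the mistakes accumulate instead of cancelling.

Here the substitute is the strip, and its lean is known to be downward, although nobody knows why. So expect less than a fifth, perhaps nearer a tenth, which could persuade you that resistance is unusual. The evidence on size is thin, so don't simply double your count.

In these organisms, a penicillin resistance rate from strips is a probable underestimate. Retest the apparently susceptible isolates by agar dilution, using doubling dilutions across the same breakpoint and about 100,000 colony-forming units per spot. Read after 48 anaerobic hours, and let that result decide whether you call resistance uncommon.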